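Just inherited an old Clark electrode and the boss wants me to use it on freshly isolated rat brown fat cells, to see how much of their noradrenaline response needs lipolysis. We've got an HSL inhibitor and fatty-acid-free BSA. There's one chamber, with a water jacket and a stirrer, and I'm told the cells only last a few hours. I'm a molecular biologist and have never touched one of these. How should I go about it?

Run paired aliquots, one with vehicle and one with HSL inhibitor, and compare the rise in oxygen consumption after noradrenaline. Get the electrode working a day beforehand: polish it, add half-saturated KCl and fit a new membrane without bubbles. At 37 °C, calibrate with air-saturated water (about 210 µM oxygen), zero with sodium dithionite and rinse thoroughly. A sluggish or drifting signal usually means redoing the membrane.

Keep the cells at room temperature in Krebs-Ringer buffer, pH 7.4, with glucose and 4% fatty-acid-free BSA. They float and break easily, so swirl before sampling, use cut tips and stir gently. Start with 50,000 to 100,000 cells per mL, close the chamber without trapping air, record five minutes of baseline, then inject fresh noradrenaline to 1 µM and record for five to ten minutes. Expect a severalfold rise, and use fewer cells if oxygen drops below about 30% of air saturation.

Preincubate each aliquot for 15 to 20 minutes at 37 °C during the previous run, trying 10 µM inhibitor initially. Alternate treatments, rinse with ethanol then water to limit carryover, and finish with vehicle to check that the cells haven't faded.

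Compare baseline-subtracted slopes across at least three preparations. Any remaining response may still need lipolysis, because ATGL stays active, so check fatty acid release in parallel aliquots.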